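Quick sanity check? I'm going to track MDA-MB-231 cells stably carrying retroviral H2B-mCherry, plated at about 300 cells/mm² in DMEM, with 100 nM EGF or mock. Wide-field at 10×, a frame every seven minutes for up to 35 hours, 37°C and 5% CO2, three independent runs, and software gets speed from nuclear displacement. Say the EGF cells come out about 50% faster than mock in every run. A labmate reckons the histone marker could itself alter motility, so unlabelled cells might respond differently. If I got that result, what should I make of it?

Let's put sizes on the marker first. A nucleus holds roughly 60 million or more H2B molecules, and the tagged version usually replaces a modest fraction. It might shift baseline speed slightly, but both arms carry it and receive the same light. To create our result, it would have to confer a substantial EGF response that unlabelled cells lack. That is unlikely in a stable, healthy population, especially as MDA-MB-231 cells already express EGFR and respond to EGF.

Could the EGF run out over 35 hours? At 100 nM under roughly 2 mm of medium, we have about 400 million molecules per cell. Even a generous uptake of a million per cell per hour removes only about a tenth, leaving us far above the low nanomolar concentrations needed for receptor binding.

Can the tracking keep up? At roughly 0.5–1 µm per minute, cells move 3.5–7 µm per frame, against a spacing near 60 µm, so nuclei should be easy to follow at either speed.

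We should take the result as showing that 100 nM EGF increases migration speed by about 50% under these conditions. The exact percentage belongs to this labelled line, but unlabelled cells very probably respond similarly, and the marker gives us no reason to change the plan.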